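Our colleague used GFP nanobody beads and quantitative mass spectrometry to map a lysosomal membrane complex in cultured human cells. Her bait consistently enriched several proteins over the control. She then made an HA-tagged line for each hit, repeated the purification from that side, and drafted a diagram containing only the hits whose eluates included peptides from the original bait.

The diagram may omit real subunits, because capture can succeed in just one direction whatever the detector. She should run native gels and keep specifically enriched hits that reproducibly migrate with the bait. Untagged cells must run alongside, as anti-HA background can mimic a large complex. Where a band is missing, she should lower the detergent stepwise before retagging, dropping the hit or labelling it associated, since extraction can pull one member off an otherwise intact complex. Findings vary between labs, so she should try this on a known member.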